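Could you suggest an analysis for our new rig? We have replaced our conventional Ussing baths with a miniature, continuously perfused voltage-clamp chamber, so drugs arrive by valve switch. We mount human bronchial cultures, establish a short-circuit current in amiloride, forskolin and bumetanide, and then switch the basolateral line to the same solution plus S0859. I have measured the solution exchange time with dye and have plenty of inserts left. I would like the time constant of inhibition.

The usual approach is to allow for solution exchange and fit everything afterward, but that treats two responses as one. In these cells S0859 briefly pushes current up before the decline shows, creating a false lag that faster perfusion cannot remove. The upswing occurs with CFTR blocked and is inhibited by CaCCinh-A01, which hints at calcium-activated chloride channels. That assignment rests on inhibitors and few donors, and this plan is not validated for kinetics, so keep the checks.

1. Begin by isolating the upswing. Perfuse sister cultures with amiloride, CFTRinh-172, forskolin and bumetanide, then switch to S0859 at your normal flow rate. Note its height, duration and finishing level. Repeat for every culture condition. If a vehicle switch looks identical, you need no correction.

2. Titrate apical CaCCinh-A01 to the smallest dose and shortest pretreatment that abolish the upswing. It can also inhibit CFTR, so compare forskolin responses with and without it. Drop it if suppression is incomplete or CFTR current suffers.

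3. Run your normal sequence, including the blocker if it passed. Switch to S0859 only when current is steady, and close with CFTRinh-172 for your CFTR zero.

4. Use I(t) = I∞ + A·exp(−t/τ), with I∞ the settled current and A the amount that decays. With suppression, start once exchange is complete. Without it, skip the period found in step 1.

5. You may instead subtract the baseline-corrected sister trace, but only when it comes back to its starting level. S0859 lowers current without CFTR in some preparations, and you would be subtracting real inhibition. Treat any subtraction as approximate, since blocking CFTR shifts the driving force on chloride.

6. Slide the window later and compare methods. If τ holds, report it as apparent, since drug must still cross the filter. If the decline is mostly over before the upswing ends, report just the plateau change.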